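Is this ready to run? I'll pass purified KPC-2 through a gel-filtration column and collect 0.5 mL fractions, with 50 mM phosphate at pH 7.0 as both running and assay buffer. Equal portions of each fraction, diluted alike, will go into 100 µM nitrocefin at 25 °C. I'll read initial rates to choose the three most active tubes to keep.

You do have a background ingredient in great excess, and that can magnify small chemical effects. In bacterial cultures, for example, a strong buffer can sharpen growth inhibition by organic acids while seeming harmless alone. Your enzyme will be affected too: phosphate competes at KPC-2's active site with a Ki near 7 mM. That inflates Km and IC50 severalfold, which is why such measurements call for dilute HEPES with NaCl.

To mislead you, though, it would have to change the order of the tubes. Every well has the same enzyme species, substrate concentration and phosphate concentration, so every rate falls by the same factor. The richest fraction remains the fastest.

Go ahead in phosphate as written. Plot initial rate against fraction number and keep the top three.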